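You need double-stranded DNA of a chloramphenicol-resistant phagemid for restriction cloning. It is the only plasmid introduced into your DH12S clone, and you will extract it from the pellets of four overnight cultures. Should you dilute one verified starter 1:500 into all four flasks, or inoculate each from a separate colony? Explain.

Model answer: Carrying antibiotic-destroying enzyme over in spent medium is mainly an ampicillin problem, and selection here uses chloramphenicol.

The first option relies on distant descendants to make the product. That can fail when production is triggered by an infection, perhaps because output fades with division. In DH12S infected with M13KO7, single-stranded yield can track the number of cells first infected, regardless of surplus helper, and dilution can abolish it. Labs report mixed results, so such preparations warrant a gel check.

That problem needs a helper infection, however, and this job has none. The double-stranded phagemid replicates from its plasmid origin and is maintained under selection, so more cells mean more DNA. Dilute the verified starter into all four flasks with chloramphenicol, shake overnight at 37 °C, and extract as usual.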